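What does a broken mutant prove? The protein ATG2A holds membranes together and moves lipids between them. Some mutants labelled transfer-deficient appear to hold membranes poorly too, despite normal abundance and location. Their failure in cells therefore overstates the evidence for transfer. In general, reassuring checks can miss a second function lost along with the intended one.

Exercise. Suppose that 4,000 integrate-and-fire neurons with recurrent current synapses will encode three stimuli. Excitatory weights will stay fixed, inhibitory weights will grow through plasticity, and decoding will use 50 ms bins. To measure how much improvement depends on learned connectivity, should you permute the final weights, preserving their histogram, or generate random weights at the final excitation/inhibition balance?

Solution. Permutation preserves something easy to check while leaving a second function untested, and any loss of that function gets added to the effect under study. The intact histogram corresponds to normal protein abundance, the learned pattern to lipid transfer, and inhibition tailored to each cell's drive to membrane holding. Without that tailoring, activity probably becomes unstable, and connectivity can seem to explain even more than the entire gain.

Choose the random network, as a collapse after permutation cannot show that learned connectivity was needed. Calculate g as mean inhibitory charge per spike divided by mean excitatory charge. Sample the initial distribution, since sampling the learned one essentially repeats the permutation. Multiply inhibitory weights by g_trained/g_initial and disable learning. Confirm comparable rates, irregularity and correlations, then retrain every readout. From held-out accuracies, report (trained − matched)/(trained − initial), with intervals across seeds. A value near zero, which can occur, means that the right balance suffices for this task.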